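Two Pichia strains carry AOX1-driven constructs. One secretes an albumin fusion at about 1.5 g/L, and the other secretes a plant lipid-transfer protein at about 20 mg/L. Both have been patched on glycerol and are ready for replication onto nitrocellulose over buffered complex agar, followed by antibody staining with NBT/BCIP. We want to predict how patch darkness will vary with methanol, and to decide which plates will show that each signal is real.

Start with what the membrane collects. If N cells each secrete at an average rate q(m) at methanol concentration m, and a fraction f is captured over time t, the deposit is approximately

P(m) = f × N × q(m) × t.

Enzyme-amplified color rises with P only until some saturating deposit, S. As a simple model, darkness above background is

D(m) = min[P(m)/S, 1].

Expecting a blank without methanol assumes that P(0) is far below S. However, leaving glycerol can partly derepress AOX1. Write P(0) = b × P(1%), where b is small. Whenever P(1%) exceeds S/b, even the uninduced patch saturates.

The albumin fusion may therefore be equally dark from 0 to 1% methanol. Omitting methanol is then no negative control, and adding lower doses cannot help, because zero already reaches the ceiling. The other strain makes 75 times less protein, so it can start near background and darken visibly, at roughly 0.05–0.2%.

The procedure follows from this.

1. Include an empty-vector strain as the negative control, since its q is truly zero. If it stains, suspect endogenous phosphatase or nonspecific antibody binding.
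2. Replicate all three strains onto 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1% methanol. Incubate the zero plates separately to exclude vapor.
3. Wash off the cells, whose phosphatases add color unrelated to P.
4. Develop all membranes for one antigen equally, keeping S constant. Time each antigen separately, watching from the first seconds.
5. Choose the weak strain's dose from its own response, probably 0.2–0.3%.
6. Test the fusion's dose dependence by Western blotting serial dilutions of supernatants from density-matched cultures, which brings the signal below saturation.

This mechanism is plausible but untested, and observations without methanol are sparse. Your isolated zero plate checks the prediction. Do not extend it to liquid yields, minimal media or plates with a repressing carbon source.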